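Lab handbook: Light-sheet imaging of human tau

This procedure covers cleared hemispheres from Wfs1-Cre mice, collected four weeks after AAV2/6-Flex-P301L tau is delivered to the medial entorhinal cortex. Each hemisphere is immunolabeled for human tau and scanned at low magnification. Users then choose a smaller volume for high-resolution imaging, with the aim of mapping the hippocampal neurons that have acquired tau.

1. Check injection depth before choosing the volume, because Wfs1-Cre alone does not restrict spread to CA1.
2. At AP −4.85 and ML +3.45 mm, expect CA1-selective spread from DV −3.3, but dentate spread with weaker CA1 labeling from −3.7. Confirm this with reporter injections, since the evidence is limited.
3. Map the injection's center and ventral extent with the hippocampus masked, so the outcome cannot bias you.
4. Image both subfields, because cropping to CA1 could hide the main destination.
5. Report dorsal and ventral placements separately, because averaging blurs their patterns.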